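In mildly heated yeast, a protein can form bright foci yet be missing from the granule pellet, where standard markers remain. Its attachment probably fails during lysis. Similarly, a washed pulldown of a myosin motor can retain one tight partner but miss calmodulin, which probably lets go during washing. Both preparations favour whatever holds on hardest. Now consider a worked case.

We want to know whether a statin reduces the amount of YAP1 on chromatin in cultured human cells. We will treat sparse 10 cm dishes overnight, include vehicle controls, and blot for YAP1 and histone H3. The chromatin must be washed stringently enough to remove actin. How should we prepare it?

Here too, an association must outlast a cleanup before it is measured, and conditions that remove contaminants can remove loosely held partners. YAP1, which binds DNA through other proteins, corresponds to calmodulin, while H3 resembles the sturdy granule markers. If YAP1 escapes from both samples, an effective drug could look inactive despite perfect histone bands.

Ordinary fractionation serves for nuclear-versus-cytoplasmic comparisons, but harsh chromatin washes call for crosslinking intact cells with the cleavable reagent DSP. Rinse off the medium and add 6 mL of fresh 1 mM DSP in PBS for 30 minutes at room temperature. Quench with 180 µL of 1 M Tris pH 8.0 for 15 minutes. Lyse in buffer containing 6 M guanidine, pellet, and rinse five times with PBS. Withhold DTT until the final 10 minutes at 70°C in sample buffer. Because labs differ in how much washout they see, include a dish without DSP, confirm actin depletion, and compare the trend with immunofluorescence.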